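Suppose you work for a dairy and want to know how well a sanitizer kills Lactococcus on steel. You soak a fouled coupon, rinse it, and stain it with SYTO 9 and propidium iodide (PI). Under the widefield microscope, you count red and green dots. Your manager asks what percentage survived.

Give the green percentage, preceded by "at most". SYTO 9 also binds the cell perimeter, where PI cannot displace it. Damaged cells that have apparently lost their nucleic acids therefore become PI-negative green rings, which your microscope blurs into healthy-looking dots. Unless extracellular PI staining is substantial, green sets a ceiling on survival and red a floor on damage. Evidence for rings comes mainly from staphylococci, and laboratories disagree, so examine your own green cells at higher resolution. Count hollow ones as damaged, and support any survival claim by plating.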